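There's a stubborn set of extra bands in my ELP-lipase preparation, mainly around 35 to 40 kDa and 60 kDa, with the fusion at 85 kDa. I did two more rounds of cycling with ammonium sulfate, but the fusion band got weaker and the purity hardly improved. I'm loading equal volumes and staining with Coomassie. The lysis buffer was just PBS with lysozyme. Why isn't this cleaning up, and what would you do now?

My best bet is outer membrane debris (OmpA, OmpC and OmpF run at 35 to 40 kDa) plus GroEL at 60 kDa, bound to poorly folded lipase. Ammonium sulfate can bring these down too, while each cycle loses fusion that fails to redissolve.

First run the cold pellet and warm supernatant beside your product, matching protein loads for purity and original volume fractions for yield. Fusion in the cold pellet means aggregation or incomplete resuspension, while fusion in the supernatant means incomplete precipitation.

Then try these in order:

1. Remove debris. Sonicate, add DNase, and spin at 20,000 g or more for 30 minutes at 4°C. Bands that pellet here were particulate.
2. Cycle more gently. Use 1 to 2 M NaCl at the lowest temperature that gives clouding, redissolve for an hour in cold buffer, and always spin cold afterwards.
3. If the 60 kDa band persists, incubate with 5 mM ATP, 10 mM magnesium chloride and 50 mM KCl before cycling to release GroEL. Expressing at 16 to 20°C should also help folding.
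4. If bands still track the fusion, blot for a tag, since ELP-bearing fragments copurify indefinitely. Add EDTA and protease inhibitors, avoiding PMSF, which can inactivate lipases.

If two rounds aren't enough, switch to ion exchange or size exclusion, following lipase activity as you go.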